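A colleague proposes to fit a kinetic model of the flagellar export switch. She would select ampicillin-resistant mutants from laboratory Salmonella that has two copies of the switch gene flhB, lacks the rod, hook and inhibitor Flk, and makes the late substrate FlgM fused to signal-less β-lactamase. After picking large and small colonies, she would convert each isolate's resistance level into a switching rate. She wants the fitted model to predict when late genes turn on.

The conversion would give switching rates to cells whose resistance is nonflagellar. In this Salmonella background, secY mutants can form about half of such picks, very probably by sending the fusion through the Sec pathway. Including them would distort the predicted timing.

She should delete the export-pore gene fliP in a copy of each isolate, retest on ampicillin, and exclude whatever still grows. The remainder need mapping and sequencing, because this selection yields pore mutants as well as changes in switch regulators. She should then fit only those isolates, grouped by gene.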